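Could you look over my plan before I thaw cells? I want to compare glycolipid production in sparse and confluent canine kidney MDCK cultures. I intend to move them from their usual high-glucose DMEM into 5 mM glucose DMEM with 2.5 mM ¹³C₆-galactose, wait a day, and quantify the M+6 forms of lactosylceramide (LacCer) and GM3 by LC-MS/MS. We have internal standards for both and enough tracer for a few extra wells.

A quick run could make active synthesis look sluggish. In fibroblasts, lowering glucose reportedly cuts labeling sharply despite reducing tracer competition. Epimerization also labels both hexoses, putting over two thirds of labeled LacCer and GM3 at M+12 even in high glucose.

Make 25 mM glucose your starting condition, and sum M+6 and M+12. Because the medium evidence is slim and may not transfer to MDCK, spend your extra wells on 0, 5 and 25 mM glucose for 24 hours, with tracer unchanged. Compare labeled amount per milligram of protein as well as percentage labeled.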